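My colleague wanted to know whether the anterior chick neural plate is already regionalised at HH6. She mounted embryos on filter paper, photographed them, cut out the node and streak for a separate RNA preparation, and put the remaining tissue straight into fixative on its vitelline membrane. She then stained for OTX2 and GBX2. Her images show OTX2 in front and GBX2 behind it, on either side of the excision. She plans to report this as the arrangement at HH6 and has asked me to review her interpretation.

Read the domain positions directly against the photographs taken before dissection, as she proposes. The tissue was fixed immediately, so the stains show where expression lay at the time of cutting.

Marker order becomes unreliable when an explant like this goes on growing with its midline open and little confinement. Over about a day, the neural plate halves can collide and protrude backwards into the slot, putting forebrain behind hindbrain. Cultured explants therefore need their edges pressed together and a close surrounding barrier of burns. Her specimens had no time to grow or migrate, so neither measure is needed.

To finish, she should align each stain with its photograph, measure the OTX2 boundary relative to the former node position, and summarise the measurements across embryos. She should note torn or folded specimens and compare with intact HH6 embryos stained in the same batch.

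Her interpretation is sound. It establishes regional expression at HH6, while leaving open whether the cells are committed or whether the node induced that pattern earlier.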